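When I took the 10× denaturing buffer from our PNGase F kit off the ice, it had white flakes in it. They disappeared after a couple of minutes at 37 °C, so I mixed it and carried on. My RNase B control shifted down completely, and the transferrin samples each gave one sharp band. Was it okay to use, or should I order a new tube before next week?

Yes, it was fine to use, and you don't need a new tube. The flakes were SDS, which comes out of solution in the cold and redissolves unharmed on warming. Warming and mixing was exactly the right fix. Your complete RNase B shift shows that the digestion worked, and the sharp transferrin bands fit with that.

Next week, thaw the buffer at room temperature or briefly at 37 °C, and mix until clear before pipetting so that you get the right SDS concentration. Leave it on the bench while you set up, keep the enzyme on ice, and return the buffer to the freezer afterward to preserve its DTT.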